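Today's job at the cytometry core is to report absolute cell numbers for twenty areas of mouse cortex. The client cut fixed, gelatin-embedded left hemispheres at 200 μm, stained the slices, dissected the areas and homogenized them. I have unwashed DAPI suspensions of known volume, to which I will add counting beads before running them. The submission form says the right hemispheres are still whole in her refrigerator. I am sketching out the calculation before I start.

The beads go in after the tissue has been sliced and picked apart. They can tell me how many nuclei are in a tube, but nothing about those that never arrived. This preparation can lose about 25-30% with no washing and nothing visibly left behind, whichever instrument does the counting.

I need those right hemispheres. I will have each cortex dissected whole, with the same outer limits and white matter treatment, and count it using the same beads and gates. For each mouse, I will divide the whole-cortex count by the sum of its twenty areas and multiply every area by that ratio before averaging.

My report will include raw values and ratios, and state the assumptions of symmetry and uniform proportional loss. Useful checks are similar ratios across mice and intact totals consistent with independent counts.

If she cannot spare the tissue, her workflow is close enough to borrow 1.4, allowing at least 1.25-1.6. That figure is weakly established, so I would mark the numbers as borrowed-factor estimates pending paired calibration.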